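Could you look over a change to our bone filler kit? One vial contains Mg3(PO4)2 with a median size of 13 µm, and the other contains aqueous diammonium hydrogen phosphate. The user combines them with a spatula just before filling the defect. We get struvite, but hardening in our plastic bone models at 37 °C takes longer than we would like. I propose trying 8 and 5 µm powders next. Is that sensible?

Yes, go ahead with both sizes. Keeping powder coarse matters for syringes premixed with glycerol, which rely on water seeping in after placement. Fines probably restrict that supply, leaving dittmarite instead of struvite. Your second vial distributes water throughout the cement during mixing, so that entry barrier does not apply, and added surface should hasten setting.

Hold solution concentration, temperature and powder-to-liquid ratio constant. Measure setting time with a Gillmore needle, confirm the product by diffraction, and select the size that hardens promptly while leaving enough time for placement.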